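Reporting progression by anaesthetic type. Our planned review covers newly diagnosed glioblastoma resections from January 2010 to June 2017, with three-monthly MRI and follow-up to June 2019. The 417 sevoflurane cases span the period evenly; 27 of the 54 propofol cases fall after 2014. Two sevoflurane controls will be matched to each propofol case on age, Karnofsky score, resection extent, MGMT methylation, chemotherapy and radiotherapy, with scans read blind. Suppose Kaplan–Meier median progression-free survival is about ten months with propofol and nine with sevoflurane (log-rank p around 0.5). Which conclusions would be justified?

Your groups differ somewhat in calendar time, so I would first ask whether changing care could distort the comparison. Half the propofol cases fall after 2014, against about a third of the sevoflurane cases, an excess of roughly 17 percentage points. Even if later treatment cut the progression hazard by 20%, that imbalance would shift the hazard ratio by only about 4%, or less than half a month at these medians. The real shift is probably smaller, because radiotherapy with temozolomide was standard throughout, and you match on treatment and resection extent, through which much of any improvement would act. Later cases also have at least two years of follow-up, well beyond the median. Adding surgery year to a sensitivity analysis is reasonable, but it is unlikely to change your reading.

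Precision matters more. With 54 propofol cases and 108 controls, and assuming about 90% progress or die, you would have around 145 events. Your figures then suggest a hazard ratio near 0.9, with a rough 95% interval of 0.63 to 1.25. That accommodates both a worthwhile benefit and modest harm. The one-month gap between medians is also shorter than your scan interval, so a few progressions recorded at adjacent visits could produce it.

You would be justified in concluding that this matched retrospective cohort showed no detectable association between anaesthetic type and progression-free survival, with medians of about ten and nine months. Report the hazard ratio and confidence interval from a Cox model that accounts for the matching. A very large propofol advantage, such as halving the hazard, would be unlikely, subject to the usual possibility of unmeasured confounding. You could not claim that the agents are equivalent, that propofol adds a month, or that overall survival is unaffected. The result gives no reason to change anaesthetic choice for tumour control.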